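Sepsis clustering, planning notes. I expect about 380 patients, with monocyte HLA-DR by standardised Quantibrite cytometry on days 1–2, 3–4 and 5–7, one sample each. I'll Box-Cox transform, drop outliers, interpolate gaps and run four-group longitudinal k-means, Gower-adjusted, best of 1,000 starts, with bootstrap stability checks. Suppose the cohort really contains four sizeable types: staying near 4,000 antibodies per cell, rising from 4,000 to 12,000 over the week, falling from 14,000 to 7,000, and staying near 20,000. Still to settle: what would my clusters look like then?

The clusters should recover the four types: persistently low, rising, falling and persistently high. Back-transformed centres across the three windows should be roughly 4,000 throughout; 4,500, 7,500 and 11,000; 13,500, 10,500 and 7,500; and 20,000 throughout.

Could the sampling day within each window create or scramble these groups? The flat types are unaffected by timing. The moving types change by roughly 1,200–1,400 antibodies per cell per day, and each sample falls within about a day of its window's midpoint. That displacement is small beside the contrasts that separate them. Low and rising differ by about 7,000 in the last window, while rising and falling differ by about 9,000 in the first and move in opposite directions. Timing will add a little scatter without changing the structure.

The rising and falling curves will cross late in the week, which is fine because clustering uses all three values together. Bootstrap stability should be good, with uncertain assignments mainly among patients with intermediate values or interpolated gaps. Keep the plan as it is.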